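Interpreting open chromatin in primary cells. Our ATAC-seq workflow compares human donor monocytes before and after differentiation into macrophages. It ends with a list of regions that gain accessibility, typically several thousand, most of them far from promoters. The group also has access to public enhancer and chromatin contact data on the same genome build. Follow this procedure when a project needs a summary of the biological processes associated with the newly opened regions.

1. Assign regions within 5 kb of a transcription start site to the nearest gene, since distance is a good guide there. Leave them out only if the question is specifically about distal regulation.

2. Pool DNase hypersensitive sites and CAGE enhancers across cell types, and subtract the promoter windows. This gives a broad enhancer catalog, to which chromatin-state segmentations add little.

3. Leave enhancers at their native widths. Widening them to 1 kb is much more likely to harm the analysis than improve it.

4. Combine all links from direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations, permitting multiple targets. These reach genes that proximity overlooks. Merely sharing a CTCF loop is rarely useful evidence, and new loop experiments are seldom needed.

5. Assign distal regions through those links, then give all the rest to the gene with the nearest start site. Never skip this step. A missing link often reflects a gap in the catalog, and removing such regions loses enough signal to cancel the benefit of linking. The finished map must span the genome.

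6. Use Poly-Enrich or another length-adjusted test, because genes assigned more sequence collect more peaks by chance. Expect only a modest gain over proximity when promoter peaks are included.

7. Check the map, since support comes from transcription factor binding and is less direct for accessibility. Using ChIP-seq for relevant factors, take each factor's own GO biological processes with 15–2,000 genes as positives. Draw equally many size-matched negatives, excluding close relatives. At FDR < 0.05, count true positives, false positives and false negatives, and average F1 = 2TP/(2TP + FP + FN) over ten draws. Compare against nearest-gene assignment by paired Wilcoxon test on identical peak sets, as scores rise with peak count. Confirm on held-out factors.

8. Seek stricter macrophage evidence before pursuing any single link. Annotations only approximate regulation, and this check rewards coverage.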